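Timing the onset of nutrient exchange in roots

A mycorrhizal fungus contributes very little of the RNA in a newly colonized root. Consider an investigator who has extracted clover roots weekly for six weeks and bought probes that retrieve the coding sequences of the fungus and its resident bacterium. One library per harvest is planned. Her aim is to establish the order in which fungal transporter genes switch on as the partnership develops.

Early genes can appear silent simply because they were undersampled. Even where bacterial capture performs well, fungal capture from total RNA may leave just 20-30% of mapped reads countable, amid abundant multimapping rRNA. Sparse early harvests suffer most, making activation look late. The investigator should therefore poly(A)-select an aliquot before fungal capture, expecting roughly 50% coding reads, and reserve total RNA for the bacterium. Because findings vary among laboratories, she should measure coding and rRNA fractions in the earliest harvest, multimappers included, and confirm by subsampling that gene detection plateaus.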